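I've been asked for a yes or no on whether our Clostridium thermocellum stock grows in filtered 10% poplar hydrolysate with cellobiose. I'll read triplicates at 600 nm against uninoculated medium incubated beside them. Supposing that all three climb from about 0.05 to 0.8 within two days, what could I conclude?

The obvious objection is spontaneous precipitation, but that would happen in my blank too. What gives me pause is reading cells in tinted liquid, since an instrument can't tell target from background in one channel. Chloroplasts' own glow, for instance, can pass for a green fluorescent tag.

This organism can lighten poplar hydrolysate while the blank stays dark, cancelling modest growth or even giving negative readings. A flat trace would therefore need the culture's own supernatant or a cell count. But fading misleads a yes-or-no test only by hiding a rise, and I'm supposing a large, visible one. Any lost colour would mean that the true gain was larger still.

I could conclude that the stock grows. I'll keep the ordinary blank, mix before reading, and answer yes if the triplicates climb like that.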